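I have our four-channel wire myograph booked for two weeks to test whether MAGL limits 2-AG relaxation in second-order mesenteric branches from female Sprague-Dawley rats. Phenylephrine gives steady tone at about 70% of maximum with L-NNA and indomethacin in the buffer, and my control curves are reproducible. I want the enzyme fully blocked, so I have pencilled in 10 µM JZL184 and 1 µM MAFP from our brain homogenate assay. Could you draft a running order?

The change that matters most is to use 300 nM JZL184 and 30 nM MAFP. Your homogenate concentrations are about 30 times higher, in a range where the inhibitors can relax the artery on their own. You could mistake that for potentiation or lose the contraction you need. Topping up phenylephrine would not make the comparison valid.

1. **Allow time for inhibition.** Incubate for 40 minutes before the first 2-AG addition. Covalent binding lets these small amounts inactivate enough enzyme to enhance the response.

2. **Spend the first sessions checking tone.** Contract segments exposed to vehicle, JZL184 or MAFP and record for the duration of a complete curve without 2-AG. Reduce any inhibitor that lets tension fall more than vehicle does. Neither the size nor the threshold of this relaxation is well characterised, so trust your own traces.

3. **Run the curves.** In fresh segments, step 2-AG cumulatively from 1 nM to 10 µM. Express relaxation as 100 × (contracted tension − current tension)/(contracted tension − baseline tension).

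4. **Compare treatments.** Use pEC50 where there is a plateau, expecting roughly 6.5 with MAFP. Otherwise use area under the curve. You want agreement between the drugs because MAFP has other hydrolase targets.

5. **Test specificity.** Repeat with anandamide, whose effect neither inhibitor should increase.

6. **Confirm the pathway.** Either 3 µM capsazepine or a 30-minute exposure to 10 µM capsaicin, then washout, should almost eliminate this TRPV1-dependent response. Arachidonic acid, the hydrolysis product, also relaxes these vessels above 1 µM, but still does so after capsaicin.

7. **Investigate a negative result before raising concentrations.** Forty minutes is not known to be optimal or to give complete blockade, so try longer. You can also incubate arterial homogenate with 1 µM deuterated 2-AG for 20 minutes and quantify remaining 2-AG plus 1-AG by mass spectrometry. Effective inhibition should preserve substrate that otherwise largely disappears.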